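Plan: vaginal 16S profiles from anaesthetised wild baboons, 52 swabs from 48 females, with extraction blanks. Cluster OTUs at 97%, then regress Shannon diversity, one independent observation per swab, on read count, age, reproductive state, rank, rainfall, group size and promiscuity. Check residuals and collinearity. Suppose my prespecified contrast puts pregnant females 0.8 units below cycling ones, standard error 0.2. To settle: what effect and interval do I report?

There are 52 swabs but only 48 females, so a few observations are repeats, and swabs from one female may resemble each other. The model counts them as independent, which could make the standard error too small.

The overlap is slight, though. There are only four extra swabs, and at least 44 females contribute just one. If four females were each swabbed twice and their pairs were perfectly correlated, the variance would rise by roughly 15% and the standard error by roughly 7%, from 0.20 to about 0.21 or 0.22. Real correlation will be lower, and a female sampled in both reproductive states would, if anything, sharpen the contrast. Correlation also mainly affects precision and does not in itself bias the coefficient. To bring the interval to zero, the standard error would have to double, which these few repeats cannot plausibly do. The planned model stands.

With 52 observations and roughly ten fitted parameters, depending on how reproductive state is coded, there are about 42 residual degrees of freedom. The 95% t multiplier is therefore about 2.02, giving a margin of 2.02 × 0.2, or about 0.40. The test statistic is −0.8/0.2 = −4, so the two-sided p value is below 0.001.

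I will report that pregnant females had vaginal Shannon diversity 0.8 units lower than cycling females (difference −0.8, 95% confidence interval −1.2 to −0.4), adjusted for read count, age, rank, rainfall, group size and promiscuity, based on 97% OTUs in 52 swabs from 48 females.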